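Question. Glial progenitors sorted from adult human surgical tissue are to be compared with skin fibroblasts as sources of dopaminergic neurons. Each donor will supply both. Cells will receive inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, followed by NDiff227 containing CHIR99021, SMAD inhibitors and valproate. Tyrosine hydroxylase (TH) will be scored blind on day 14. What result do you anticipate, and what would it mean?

Model answer. Donor age and genotype might appear to confound the comparison, but the paired samples match both.

Cells of different origins are nevertheless being judged in a single environment. Identical treatment gives an advantage to whichever candidate's optimum happens to lie nearer. Pectate lyases, which digest plant cell walls, vary so much in preferred acidity that one common buffer can make a powerful enzyme seem almost inert.

The medium could do to the progenitors what that buffer does to the enzyme. I suspect that their TH yield will be low, and that they could be wrongly dismissed as a source.

My reason for expecting that direction is that stem-cell-derived human glial progenitors manage only 1–2% TH efficiency in this recipe, and about twelve times more in B27/Neurobasal without the cocktail. Adult tissue may differ, so I would split the progenitors between both bases, each with full cocktail, no CHIR99021 or no cocktail, retaining doxycycline and growth factors. Fibroblasts, which benefit from CHIR99021, should also be tested in N2-supplemented 1:1 DMEM/F12:Neurobasal with the cocktail minus valproate. I would name a better source only after seeing each in the medium that suits it.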